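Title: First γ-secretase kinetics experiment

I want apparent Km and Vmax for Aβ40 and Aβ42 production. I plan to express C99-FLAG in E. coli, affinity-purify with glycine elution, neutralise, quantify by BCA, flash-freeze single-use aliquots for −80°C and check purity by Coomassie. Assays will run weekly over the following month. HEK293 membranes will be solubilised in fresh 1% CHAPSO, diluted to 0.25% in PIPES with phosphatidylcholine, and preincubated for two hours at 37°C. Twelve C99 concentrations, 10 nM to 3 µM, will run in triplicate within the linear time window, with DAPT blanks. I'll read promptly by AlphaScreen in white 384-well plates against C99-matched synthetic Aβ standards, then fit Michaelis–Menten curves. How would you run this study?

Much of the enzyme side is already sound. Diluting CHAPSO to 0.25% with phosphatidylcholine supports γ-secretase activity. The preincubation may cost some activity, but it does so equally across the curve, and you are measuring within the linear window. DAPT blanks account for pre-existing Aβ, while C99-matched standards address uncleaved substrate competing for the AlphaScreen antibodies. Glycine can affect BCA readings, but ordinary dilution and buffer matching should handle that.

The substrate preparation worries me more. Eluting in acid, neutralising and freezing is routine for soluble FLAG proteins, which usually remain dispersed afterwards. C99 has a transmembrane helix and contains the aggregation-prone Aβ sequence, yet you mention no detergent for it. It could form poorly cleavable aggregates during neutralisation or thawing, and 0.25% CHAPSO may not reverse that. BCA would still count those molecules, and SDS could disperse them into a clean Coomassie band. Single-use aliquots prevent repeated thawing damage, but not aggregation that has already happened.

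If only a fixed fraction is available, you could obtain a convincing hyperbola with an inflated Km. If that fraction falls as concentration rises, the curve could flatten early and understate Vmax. What would aggregates do to the readout itself? AlphaScreen needs only two beads close together, so clusters containing Aβ could bridge them and give signal out of proportion to product. That would matter most where product is scarce, at the low concentrations that anchor Km. Strong activity at 3 µM would not exclude it, nor would linear synthetic standards, which have not been through the reaction. A stock that looks acceptable in week one might also have changed by week four.

I can't predict the size or net direction of the error, so I'd remove storage as a variable. Purify C99 for each run and use it immediately after neutralising and quantifying, keeping final CHAPSO at 0.25%. Then serially dilute some real low-substrate reactions, and fit the curves only if their dilution-corrected Aβ values agree within replicate error.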